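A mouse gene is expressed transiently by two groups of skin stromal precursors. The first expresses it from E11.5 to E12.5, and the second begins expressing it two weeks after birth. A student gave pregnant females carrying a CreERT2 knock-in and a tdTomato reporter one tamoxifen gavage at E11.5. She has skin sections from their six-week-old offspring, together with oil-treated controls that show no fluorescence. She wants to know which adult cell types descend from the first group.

Most people would simply read the red cells as descendants of the first group, and here they would be right. The reason follows from how a cell acquires label.

Let C(t) be its CreERT2 level and D(t) the fraction activated by drug at time t. In a simple model, an unrecombined reporter switches at rate k × C(t) × D(t), where k is a constant. The unlabelled fraction U then obeys

dU/dt = −k × C(t) × D(t) × U.

Integrating gives the labelled fraction:

F = 1 − exp(−kA), where A = ∫ C(t) × D(t) dt.

Each group's labelling thus depends on the overlap between its own Cre expression and the drug. The proportional rate is an approximation, but it shows when early dosing can mislead. Activity persists for at least a day, so groups only hours apart both encounter drug. If the later group has much more Cre, its A can be larger despite a smaller D. This is the likely reason that T-CreERT2 favours later mesoderm in the primitive streak. In that setting, one identifies early cells by their loss of label with delayed dosing, or changes driver.

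Here, birth comes about a week after the gavage, and the second group starts expressing two weeks after that. A single embryonic dose acts over days, so D is effectively zero three weeks later. The second group's A is therefore effectively zero however large its C may be. The blank controls also show that drug-independent recombination is negligible.

The student can proceed in the ordinary way:

1. Stain the sections with markers for each candidate cell type.

2. Count red cells and total cells of each type in consistently sampled fields.

3. Calculate the red fraction for each animal and summarise across animals and litters.

4. Report the labelled types as descendants of the embryonic group.

Because F is usually below one, these fractions may understate that group's contribution. She needs neither a series of later doses nor a second driver.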